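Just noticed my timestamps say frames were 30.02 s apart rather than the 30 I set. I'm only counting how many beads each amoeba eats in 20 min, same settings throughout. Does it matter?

No, it doesn't matter. Over 40 intervals, the extra 0.02 seconds adds up to 0.8 seconds, or less than 0.1 percent of your 20 minutes. That is far smaller than the variation between amoebae, and it applies equally to all your samples. Small offsets like this are normal in acquisition software.

Keep your settings, count over the same number of frames in each movie, and report the interval as 30 seconds. If the first frame is time zero, frame 41 is the 20 minute mark.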